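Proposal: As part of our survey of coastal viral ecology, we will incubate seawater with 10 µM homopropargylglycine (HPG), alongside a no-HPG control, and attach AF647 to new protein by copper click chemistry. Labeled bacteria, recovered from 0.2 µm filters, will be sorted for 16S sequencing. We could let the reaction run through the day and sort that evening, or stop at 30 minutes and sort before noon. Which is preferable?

Review: Clicking followed by sorting raises the question of whether each object carries enough dye to be seen. When a target lies near an instrument's detection limit, incomplete labeling makes true positives pass for negatives. Free virions are in that position, which is why they are best started on six hours under argon with only 0.1 µM dye.

Here, however, the objects being sorted are bacteria. An active cell holds far more new protein than a virion, and half an hour usually puts it well clear of the noise. The faint target that would justify a day's reaction is absent. Take the morning session, click both sample and control for 30 minutes, set the gate on the control, and sort as usual.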